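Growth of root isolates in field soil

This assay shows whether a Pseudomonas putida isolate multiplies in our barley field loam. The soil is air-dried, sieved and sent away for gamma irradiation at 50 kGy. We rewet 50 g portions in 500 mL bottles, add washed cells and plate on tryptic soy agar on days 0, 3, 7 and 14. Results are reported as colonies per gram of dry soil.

1. Rewet, incubate and repeatedly plate samples of each batch, because Deinococcus can survive even this dose in dry soil and regrow.
2. If anything grows, autoclave the moist soil in its bottles, starting with 20 minutes at 123°C, and retest.
3. Plate replicate, identically incubated, uninoculated bottles at every sampling, since rare survivors escape early tests. Keep plates at least a week for slow growers.
4. Identify each colony type by strain-specific PCR, because this agar also grows survivors. Without controls or identification, counts are only an upper bound on the isolate.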